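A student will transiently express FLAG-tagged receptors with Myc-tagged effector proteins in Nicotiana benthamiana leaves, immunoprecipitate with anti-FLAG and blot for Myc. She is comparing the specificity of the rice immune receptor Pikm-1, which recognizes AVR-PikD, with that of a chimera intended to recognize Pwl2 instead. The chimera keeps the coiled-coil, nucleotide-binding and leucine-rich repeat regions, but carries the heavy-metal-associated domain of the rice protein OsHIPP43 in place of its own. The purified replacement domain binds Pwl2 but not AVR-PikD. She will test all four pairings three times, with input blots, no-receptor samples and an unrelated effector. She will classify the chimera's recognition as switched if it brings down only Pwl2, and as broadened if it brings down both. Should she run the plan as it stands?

I'll start with whether the pull-downs will be interpretable. Input blots expose poor expression, no-receptor samples expose bead binding, and the unrelated effector tests general stickiness. With all four pairings repeated three times, she should get a credible picture of association.

Her labels, though, concern recognition, which for an immune receptor means that the effector triggers a response. Does association establish that? The purified OsHIPP43 domain doesn't bind AVR-PikD, but the chimera retains the rest of Pikm-1. Those regions could contact AVR-PikD well enough to bring it down when overexpressed, without activating the receptor. She would then call a switched receptor broadened. An unrelated effector wouldn't expose this, because the contact could be specific to AVR-PikD.

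The other outcome is also ambiguous. The chimera could bring down only Pwl2 through its new domain, yet be unable to signal because the swap disrupted activation. She would then call a dead receptor switched. A domain-deletion construct could locate residual binding, but it wouldn't settle whether either effector activates the chimera.

So I need a functional readout. Pikm-1 signals with its helper Pikm-2, and the activated pair causes cell death in N. benthamiana, which she is already using. Domain swaps can also make the pair autoactive, so any death must be shown to depend on the effector.

I wouldn't run the plan as it stands. She should add a cell-death assay of the four pairings with Pikm-2 coexpressed, including each receptor with Pikm-2 but no effector. The co-immunoprecipitations remain evidence of association, while recognition counts as switched if only Pwl2 triggers death above the chimera's baseline, and as broadened if both effectors do.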